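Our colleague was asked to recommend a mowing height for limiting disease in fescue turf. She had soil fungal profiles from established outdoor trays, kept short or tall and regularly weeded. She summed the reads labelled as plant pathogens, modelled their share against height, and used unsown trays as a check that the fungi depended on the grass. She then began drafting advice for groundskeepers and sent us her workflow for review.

The advice needs one more link, which is evidence that the fungi responding to mowing attack fescue. Their label only says that they typically attack a plant. Turf trays readily acquire moss, weeding seldom removes it, and one moss parasite can account for most of a shift in the total. The unsown trays do not close this gap, because they lack the sward's shade, humidity and associated organisms as well as the grass.

We asked her to express each variant's short-versus-tall difference in mean share as a fraction of the guild's difference, then confirm the names and host ranges of the biggest contributors. She should present the mowing effect three ways: for the full guild, without the dominant variant, and without specialists on other hosts. Tray photographs would help show whether moss was available as a host, although only tissue samples could confirm infection.

An effect carried by grass pathogens such as Pyrenophora would justify testing mowing height against actual disease. An effect that disappears with a moss specialist would support no mowing recommendation.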